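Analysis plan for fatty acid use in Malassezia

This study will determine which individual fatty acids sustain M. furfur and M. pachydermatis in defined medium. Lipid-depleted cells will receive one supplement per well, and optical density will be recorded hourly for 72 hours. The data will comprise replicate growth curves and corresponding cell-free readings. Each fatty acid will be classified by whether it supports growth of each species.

Classification will use only blank-corrected curves obtained in 1% Tergitol NP-40. A valid plate must show growth with 1 mM oleic acid and with 1 mM palmitic acid, but none with Tergitol alone.

Brij-58 cultures will not be scored. Although suitable for Saccharomyces synthase mutants, that carrier gives false negatives in starved Malassezia even with these acids, and weak growth may represent lipid carry-over. Because evidence is limited, particularly for Brij in M. pachydermatis, each strain will first be tested in both carriers with and without palmitic acid.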